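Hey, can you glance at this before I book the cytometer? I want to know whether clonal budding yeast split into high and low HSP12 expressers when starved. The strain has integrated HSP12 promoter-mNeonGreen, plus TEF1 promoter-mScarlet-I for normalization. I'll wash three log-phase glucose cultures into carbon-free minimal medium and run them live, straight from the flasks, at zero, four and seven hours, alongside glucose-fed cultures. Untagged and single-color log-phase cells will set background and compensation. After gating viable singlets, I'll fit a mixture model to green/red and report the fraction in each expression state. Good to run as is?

The natural expectation is that starvation induces HSP12, red corrects for cell size, and two peaks in green/red mean two expression states. Your gating handles dead cells and doublets, and both proteins mature quickly enough that maturation should matter little by four hours.

But could you get two peaks from cells containing the same amount of reporter? Washing log-phase cells into medium with no carbon sharply curtails translation, so new mNeonGreen may be scarce. It also deprives the proton pump Pma1 of energy, and since minimal medium is normally acidic, the cytosol can fall from around pH 7 to 6 or below. That approaches the pKa of mNeonGreen, about 5.7, while mScarlet-I is somewhat more acid tolerant. The two colors would therefore dim unequally, and dividing by red wouldn't cancel the effect.

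That matters because you're measuring live cells in their starvation medium. Those with some reserves or respiratory capacity may hold their pH while others acidify, and both could pass a viability gate. Your mixture model would then call them high and low expressers. Replicate cultures would reproduce the split, and neither the fed cultures nor the log-phase controls would expose its cause. Real HSP12 heterogeneity is plausible too, but with so little protein synthesis, I can't assume it will dwarf the quenching.

I'm confident about the acidification, and less sure whether it would create a second peak or just shift your fractions. Either affects the number you want to report, so I'd book the cytometer with one change. At each time point, also run an aliquot briefly equilibrated in pH 7 to 7.5 buffer with a protonophore, treating time-matched untagged cells identically for background. Fit your fractions to those samples, and call the split an expression difference only if it survives neutralization.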